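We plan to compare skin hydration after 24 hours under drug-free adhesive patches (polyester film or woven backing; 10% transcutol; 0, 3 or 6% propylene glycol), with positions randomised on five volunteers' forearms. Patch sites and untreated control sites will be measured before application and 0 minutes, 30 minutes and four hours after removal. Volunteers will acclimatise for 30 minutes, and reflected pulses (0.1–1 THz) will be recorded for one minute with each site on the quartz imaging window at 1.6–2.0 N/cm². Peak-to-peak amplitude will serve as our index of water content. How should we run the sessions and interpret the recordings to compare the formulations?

The reflected pulse responds to the optical contrast between quartz and the outer skin. Water raises the refractive index of dry stratum corneum towards that of quartz, so wetter skin normally gives a smaller peak-to-peak amplitude.

However, quartz is itself occlusive. Water accumulates from the moment of contact, while pressure flattens the skin. Even if the patches did nothing, amplitude would fall during the minute, plausibly by as much as the differences between formulations. Acclimatisation does not prevent this, and unmatched timing could change the ranking.

Peeling can also strip dry surface cells or leave adhesive and solvent, changing the reflection without hydration. Untreated sites cannot reveal this, but patches applied and promptly removed give a rough estimate. The glycols absorb much less than water, so their direct contribution should be modest, whereas stripping could mimic a persistent effect.

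Each recording should therefore start before contact, with a clean, dry window, steady logged pressure and no trial placements. Stagger removals so that every site has the same delay. Normalise to a window reference and compare amplitudes at one fixed early time after contact, or fit the curves back to contact onset, rather than treating the minute as repeated readings of a constant value. Subtract each site's baseline and the corresponding control change, then compare formulations within volunteers. A larger corrected fall indicates greater relative hydration. Film backing will probably give the largest initial fall, fading over four hours, while propylene glycol differences may be too small to resolve.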